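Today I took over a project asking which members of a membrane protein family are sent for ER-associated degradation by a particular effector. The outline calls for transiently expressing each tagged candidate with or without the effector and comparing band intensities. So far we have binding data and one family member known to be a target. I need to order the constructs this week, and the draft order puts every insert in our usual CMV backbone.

Before ordering, I should consider the two promoters separately. The effector only hands proteins over, and the cell has to do the rest. If CMV floods that machinery with a candidate, I could label a real target resistant despite abundant effector.

So I will order the candidates under something milder, probably SFFV U3, and leave the effector under CMV. The evidence is slim and promoter strength depends on the cell line, so I must check both expression and saturation myself.

Candidate dose comes first. I will span 50 to 500 ng per well of a six-well plate, topping up to equal DNA, and take the lowest dependable signal. Effector dose comes second, kept modest so that I do not erase selectivity.

My readout will be each candidate's with-effector signal over its without-effector signal, divided by the equivalent ratio for an unrelated protein sharing its tag and vector. If less candidate gives a smaller number, I will go lower until it steadies. Our known target goes into every run, and a chase will confirm actual turnover.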